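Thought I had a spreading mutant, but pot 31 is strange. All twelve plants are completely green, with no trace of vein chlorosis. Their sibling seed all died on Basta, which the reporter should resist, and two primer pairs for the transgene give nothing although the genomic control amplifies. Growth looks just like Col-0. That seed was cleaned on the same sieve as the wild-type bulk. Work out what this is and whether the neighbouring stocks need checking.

Pot 31 is almost certainly wild-type Col-0. A spreading mutant would still carry the reporter and resist Basta, and a silenced transgene would still amplify. With both primer pairs negative and the siblings dead, there is no reporter here to make the veins yellow.

The shared sieve is the obvious source, but a few trapped seeds wouldn't explain every plant and every sibling unless my own harvest was tiny. More likely, a stray wild-type seed became the green plant I picked as the parent, or I swapped or mislabelled a tube during cleaning. The other possibility is that the reporter was still segregating and I kept a plant without it. My records should help: if the parent survived Basta or had any vein chlorosis, the mix-up happened at or after harvest. If it was simply green and never selected, it was probably never a mutant.

The neighbouring stocks do need checking, starting with everything cleaned that day and the tubes stored on either side. I'll plate about 100 seeds of each on 10 mg/L glufosinate, alongside Col-0 and a trusted reporter stock, and score them at 7 to 10 days. Homozygous stocks should be essentially all resistant. A few deaths suggest carryover, a quarter suggests segregation, and complete death suggests a swap. The wild-type bulk goes on too, since a swap could have put my real line in that tube. I'll confirm anything odd by PCR, with reporter DNA as a positive control.

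Lightly contaminated stocks can be rescued by selecting survivors, harvesting them singly and checking that their progeny are all resistant. Pot 31 comes off the candidate list, and if earlier seed exists I'll resow it on Basta and look for resistant plants with reduced halos. From now on, I'll clean wild type separately, use fresh paper and a cleaned sieve for each line, and confirm the reporter before calling any green plant a candidate.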